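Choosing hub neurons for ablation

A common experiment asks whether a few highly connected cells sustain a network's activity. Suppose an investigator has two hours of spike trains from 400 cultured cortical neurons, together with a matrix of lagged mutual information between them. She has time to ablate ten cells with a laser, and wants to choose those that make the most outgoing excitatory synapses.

A hub ranking is only as sound as the edges counted. Mutual information rewards predictable silence as well as predictable firing, so an apparent hub may simply be anticorrelated with many cells it never contacts. This happens even among excitatory neurons.

First settle the lag, because a mismatched one can make real excitation appear negative. Where spikes are precisely timed and delays differ, search in roughly 1 ms bins and read the sign at each pair's cross-correlation peak. That addition is untested with this procedure and needs checking by simulation.

Next, tabulate binary source states against lagged target states and calculate D = n11·n00 − n10·n01, where each n counts one combination. Report the fraction of top scores with negative D, and keep only positive pairs. When that fraction is large, this usually outweighs all later corrections.

Finally, apply the power that minimizes skewness and regress out background, the product of the source's mean outgoing and target's mean incoming scores without that pair. Threshold the residuals at a precision calibrated in matching simulations, then rank candidate hubs by outgoing edges.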